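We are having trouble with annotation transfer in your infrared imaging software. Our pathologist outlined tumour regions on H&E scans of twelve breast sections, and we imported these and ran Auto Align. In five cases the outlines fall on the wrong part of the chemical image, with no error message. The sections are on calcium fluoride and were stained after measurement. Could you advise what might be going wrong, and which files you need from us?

Most likely Auto Align settled on a wrong match, which can happen without an error. Please overlay the H&E itself on an amide I image for one failed case.

If the whole section is displaced, check for mirroring, as calcium fluoride windows are easily scanned upside down, then crop to the measured area and realign. If a small measured field has landed partly on bare window, the score may be counting tissue on background as agreement, as plain mutual information can. Cropping should help there too, and we can check whether background is identified in both images and such mismatches are penalised. If the tissue matches but the outlines don't, re-export them in full resolution coordinates from the same scan. Local mismatches suggest tissue movement during staining, best corrected with manual landmarks. The outlines should not need redrawing.

Please send the raw infrared data, any visible overview images, original H&E scans, annotation files and overlay screenshots for two failed cases and one good one, without patient identifiers, plus your software version and the annotation program's name.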